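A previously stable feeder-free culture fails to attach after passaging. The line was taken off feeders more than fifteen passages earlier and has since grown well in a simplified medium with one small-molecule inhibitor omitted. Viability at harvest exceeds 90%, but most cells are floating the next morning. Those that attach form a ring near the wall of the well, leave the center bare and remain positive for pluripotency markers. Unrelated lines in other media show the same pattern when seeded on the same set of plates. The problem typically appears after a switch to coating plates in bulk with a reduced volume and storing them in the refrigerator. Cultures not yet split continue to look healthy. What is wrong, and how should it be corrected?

The coating has most likely dried out. With too little volume, the meniscus leaves the center thinly covered, so it dries during storage and usable matrix survives only near the wall. Unrelated lines failing on the same plates clears the simplified medium.

- Discard the batch and coat fresh plates at full volume, usually 1 mL per well of a six-well plate for an hour.
- For storage, use 1.5 to 2 mL, seal with Parafilm, keep level at 4°C and use within a week, rejecting wells with dry patches.
- Hold unsplit cultures until fresh plates are ready, and replate surviving rings with 10 µM Y-27632.

To confirm, seed one suspension on fresh and stored coatings. If both fail, try a new matrix aliquot or lot.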